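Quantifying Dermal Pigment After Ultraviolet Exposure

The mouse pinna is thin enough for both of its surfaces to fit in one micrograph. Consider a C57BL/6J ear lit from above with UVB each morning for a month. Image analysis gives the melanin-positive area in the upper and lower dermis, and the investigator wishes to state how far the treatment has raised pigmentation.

Use unirradiated animals as the reference. The lower dermis can fall below its normal melanin content as the upper dermis darkens, leaving the total little changed, so comparing the two exaggerates the increase. Process matched sham ears alongside treated ones, and express melanin as area per millimeter of ear. Divide the treated mean by the corresponding sham mean for the upper face, the lower face and their sum. Only a higher sum shows a net gain. Evidence for the decline is limited, so check your own lower-face result.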